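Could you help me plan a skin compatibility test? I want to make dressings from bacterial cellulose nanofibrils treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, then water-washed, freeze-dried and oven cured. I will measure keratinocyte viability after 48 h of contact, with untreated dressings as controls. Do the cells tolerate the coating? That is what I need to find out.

Viability readings reflect whatever remains on the dressing after processing, so healthy cells could simply mean an absent coating. In at least one nanofibril material, your sequence leaves essentially no silane at the standard pH 4, while 24 h at pH 8 gives lasting silane and positive charge.

Your bacterial fibrils may differ, so make a small batch at each pH and wash both with water and ethanol. Require a positive zeta potential and stronger infrared bands near 2850 and 1467 cm⁻¹ than untreated cellulose shows. Use pH 4 if it qualifies. Otherwise, seed your cells on pH 8 dressings once that batch qualifies.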